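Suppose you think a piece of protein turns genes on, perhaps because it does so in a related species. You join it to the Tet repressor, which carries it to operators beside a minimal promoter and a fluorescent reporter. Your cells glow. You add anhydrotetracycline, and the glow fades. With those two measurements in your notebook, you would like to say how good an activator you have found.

The signal that fades belongs to the whole protein, because the whole protein leaves the DNA. In Plasmodium berghei, TetR alone can supply essentially all of it, even when the passenger works in a relative. Repeating your experiment cannot expose that. Other systems may differ, so measure yours. Build two single-copy lines, equally expressed and identical except for your piece. Read them without drug, subtract autofluorescence, and divide fusion by TetR-only, or take the difference if TetR-only is dark. Your piece earns credit only for an excess that holds up statistically across independent experiments.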